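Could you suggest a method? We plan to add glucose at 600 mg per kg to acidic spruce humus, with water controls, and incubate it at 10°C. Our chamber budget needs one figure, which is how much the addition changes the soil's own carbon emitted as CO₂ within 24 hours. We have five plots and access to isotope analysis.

This resembles a design in which the treatment alters the readout independently of the process. Glucose can lower native respiration while gross nitrogen mineralisation rises, probably because microbes change fuel but keep breaking down organic matter. That misleads anyone who uses CO₂ as a stand-in for decomposition.

Your budget, however, asks for the emitted carbon itself. If microbes change fuel and release less soil carbon, that reduction belongs in your figure.

Ordinary ¹³CO₂ partitioning is sufficient. Use ¹³C-glucose, and measure CO₂ concentration and ¹³C at 4 and 24 hours. With A as atom% ¹³C, native CO₂ equals total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Subtract each plot's water control, average across plots, and enter the result as the one-day change in native carbon emission.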